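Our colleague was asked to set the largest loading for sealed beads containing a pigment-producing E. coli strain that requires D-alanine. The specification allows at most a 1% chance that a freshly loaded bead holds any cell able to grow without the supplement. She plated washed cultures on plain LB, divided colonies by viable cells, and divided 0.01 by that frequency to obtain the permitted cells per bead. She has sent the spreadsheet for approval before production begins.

The arithmetic is sound, but the loading should wait until the frequency has also been measured with osmotic protection. For N cells per bead and escape frequency f, the chance of including an escapee is 1 − exp(−Nf), so the limit is about 0.01/f. Any undercount passes straight into that limit. Escapees with poorly built walls probably rupture on LB, which can read about tenfold low. An error of that size would turn a 1% risk into nearly 10%.

She should obtain a better input as follows.

1. She should autoclave brain-heart infusion at 75 g/L with agar at 20 g/L in one bottle, and sucrose at 200 g/L with 10 mM magnesium sulfate in another, then combine them equally.

2. Both this medium and LB need plates lacking D-alanine, plus plates with 200 µg/mL for viable counts.

3. Each of several independent, washed cultures should go onto both media, with the parent strain alongside. Counting at 37°C continues until the totals are steady.

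4. Candidates must regrow on the selective medium where they arose. An LB confirmation would bring back the original bias.

5. For each medium, f is confirmed escapees divided by viable cells plated. She should give confidence intervals for these frequencies and any ratios to the parent. An empty set of plates gives a 95% ceiling of three divided by cells plated, so supporting a loading of N that way takes at least 300N cells per medium.

6. She should recalculate the loading from the medium with the higher frequency, preferably using its upper confidence limit.

Cutting the present loading tenfold is no substitute, because the size of the gap is known for only a few strains and may partly reflect nutrition. Growth and persistence inside real beads also need their own test, particularly if methionine is scarce there, since MetC can then support growth without any mutation.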